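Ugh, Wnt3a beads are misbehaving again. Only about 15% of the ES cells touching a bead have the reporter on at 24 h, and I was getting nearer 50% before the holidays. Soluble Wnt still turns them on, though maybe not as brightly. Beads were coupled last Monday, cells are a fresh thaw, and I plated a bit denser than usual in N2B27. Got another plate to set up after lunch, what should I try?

My best bet is weak beads from a Wnt3a stock that faded over the holidays, which would also explain the dimmer soluble response. Today, return to your usual density and, if you can, couple new beads from an unopened vial.

These are the suspects, likeliest first:

- The Wnt lost activity before or during coupling. Use fresh protein and, for carboxylic acid beads, fresh EDC and NHS. Keep Tris and BSA out until coupling is finished.
- The cells are still recovering. Give them two or three passages, and if they grow in 2i, match your previous CHIR washout.
- Crowding is changing the response or confusing the scoring. Count only isolated cells with a bead, and check contact early too, since beads move.

On this afternoon's plate, compare Monday's beads, any new beads and blank beads. Add old and new soluble Wnt at your usual dose, a third and a tenth, because a saturating dose can hide lost activity.

If only the old Wnt is weak, replace it. If both are weak, suspect the cells or medium, and try fresh N2B27, then another thaw. If both work well but the beads fail, it's the coupling. The soluble comparison is worth running even if new beads must wait until tomorrow.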